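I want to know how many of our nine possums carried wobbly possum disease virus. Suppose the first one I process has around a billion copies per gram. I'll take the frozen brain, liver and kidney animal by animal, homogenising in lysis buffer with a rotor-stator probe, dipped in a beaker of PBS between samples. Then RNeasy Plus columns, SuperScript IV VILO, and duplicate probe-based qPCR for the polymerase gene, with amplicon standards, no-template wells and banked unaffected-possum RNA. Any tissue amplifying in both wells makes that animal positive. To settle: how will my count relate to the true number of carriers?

Let's follow the first possum's RNA, using rough numbers. A 30 mg piece releases 30 million copies into about 600 µl of lysis buffer. Most goes to the column, but perhaps 20 µl stays inside the probe, holding a million copies. A dip moves some into the beaker, which then accumulates virus, and leaves some between rotor and stator.

If just 1% reaches the next tube, we transfer 10,000 copies. Could they degrade first? Some might in PBS, but trapped lysate and tissue are protected, and fresh lysis buffer preserves whatever arrives. The column purifies them, and reverse transcription copies them. With about 1% of the extract reaching each well, we get around 100 copies, so both duplicates amplify. Carryover would need to be roughly a hundredfold lower to fail our rule, and every positive tissue reloads the probe.

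Our no-template wells and banked RNA never touch that probe, so they stay clean.

We should therefore expect an overcount if any animals are uninfected, especially those following heavily infected ones, possibly reaching nine of nine. Weak true positives will be indistinguishable from carryover. Let's use disposable probes or individual bead tubes, with fresh dissection tools and negative tissue processed between animals, and re-extract anything already homogenised from untouched tissue.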